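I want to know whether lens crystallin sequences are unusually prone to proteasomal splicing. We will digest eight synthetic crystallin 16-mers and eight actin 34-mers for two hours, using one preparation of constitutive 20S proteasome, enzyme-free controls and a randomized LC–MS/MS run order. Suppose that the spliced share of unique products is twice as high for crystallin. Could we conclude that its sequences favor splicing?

Most reviewers would ask about batch effects, which your single enzyme preparation and randomized runs address. But your groups differ in physical form as well as in the property under test, and when a measurement responds to both, the property gets credit for the form. A heat-set pea protein gel can compress easily, probably because it holds air pockets, and be blamed for a weak protein network.

You would be crediting sequence with what length could do alone. Products that include a substrate's first or last residue are about half spliced, whereas internal products are about 13% spliced. The likely reason is that a single cut frees an end fragment, making it plentiful for splicing. A 16-mer has little interior, so despite offering fewer pairings it tends to give the higher share. A twofold gap could arise with nothing special about crystallin.

Label each product as terminal if either splice partner, or the unspliced peptide, retains an original end. Then compare the proteins within each class, resting your claim on internal products and preferably ordering crystallin 34-mers to get enough. Search the undigested stocks for deletion peptides too, since the proteasome can cut these into apparent splice products that never appear without enzyme. Drop anything sharing their junctions, and verify the key products using an independent synthesis.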